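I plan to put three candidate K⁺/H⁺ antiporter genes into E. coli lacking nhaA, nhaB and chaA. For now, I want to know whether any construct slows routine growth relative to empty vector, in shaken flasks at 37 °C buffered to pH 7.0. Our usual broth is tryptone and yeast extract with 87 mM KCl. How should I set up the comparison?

You are judging a deletion strain by growth alone, which can mislead when a backup covers for what was deleted. With this host, that matters in alkaline rescue tests. Added potassium lets even empty-vector cells grow at pH 8.0, probably through their remaining transporters, while pH 8.5 can stop real positives. Those tests are therefore read at 24 hours, at pH 8.0 without added KCl.

For that masking to arise, though, there must be a stress that the control is meant to fail. At your pH of 7.0, the host grows with or without added KCl, and there is no alkaline defect to conceal.

Use your usual broth, KCl included. Start several independent cultures of each strain at the same density, follow OD600 through exponential growth, and compare doubling times with empty vector.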